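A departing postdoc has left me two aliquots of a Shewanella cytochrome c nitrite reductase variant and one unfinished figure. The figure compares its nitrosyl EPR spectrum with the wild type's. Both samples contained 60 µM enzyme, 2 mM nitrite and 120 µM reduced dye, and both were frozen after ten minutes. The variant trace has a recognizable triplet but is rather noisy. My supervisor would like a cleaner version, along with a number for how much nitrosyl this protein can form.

More scans would clean up the trace, but the number would still describe the preparation rather than the protein's capacity. If this variant lets NO escape, each replacement costs electrons, and two equivalents of dye won't last. Adding plenty of NO donor after reduction should reverse the escape and could double or triple occupancy. Cutting nitrite to conserve electrons is untested and might slow formation if the mutation has raised Km.

Ten minutes also looks too short. Completion follows 1 − 2^(−t/t½), so a half-life of thirty minutes would put that phase at about 20%. The likely bottleneck is departure of the proximal ligand, which pulls reduction forward, so I wouldn't count on extra dye to hurry it.

I'll begin by making 20 mM diethylamine NONOate (DEANO) in anaerobic dilute NaOH, at pH 11 or more to prevent early NO release. The first aliquot goes to a timing run, because the recipe is only a starting point for an unfamiliar variant. That means 10 µM enzyme, everything else in proportion, in a capped 1 mm cuvette. I'll ignore the dye, which also tracks turnover, and find how long after donor addition the heme stops gaining at 375–380 nm and fading near 410 nm.

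The second aliquot makes two matched tubes. Each gets 60 µM enzyme, 2 mM nitrite and 120 µM electrochemically reduced indigo tetrasulfonate in anaerobic 50 mM HEPES, pH 7. At 30 minutes I'll freeze one. The other receives 30 equivalents of DEANO, or 27 µL per 300 µL, and stands capped for another hour, adjusted to my timing run, before anaerobic freezing. I'll correct for its 1.09-fold dilution.

I'll measure both near 100 K, where the other hemes relax too quickly to interfere, and compare nonsaturated double integrals with Cu-EDTA. I'm hoping for a similar but stronger spectrum approaching full occupancy. The g = 2.01 triplet and broad 2.07 feature mark the five-coordinate form, but I'll fit a six-coordinate component as well in case donor alters the balance. The legend should say that the trapped species may be off the catalytic pathway.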